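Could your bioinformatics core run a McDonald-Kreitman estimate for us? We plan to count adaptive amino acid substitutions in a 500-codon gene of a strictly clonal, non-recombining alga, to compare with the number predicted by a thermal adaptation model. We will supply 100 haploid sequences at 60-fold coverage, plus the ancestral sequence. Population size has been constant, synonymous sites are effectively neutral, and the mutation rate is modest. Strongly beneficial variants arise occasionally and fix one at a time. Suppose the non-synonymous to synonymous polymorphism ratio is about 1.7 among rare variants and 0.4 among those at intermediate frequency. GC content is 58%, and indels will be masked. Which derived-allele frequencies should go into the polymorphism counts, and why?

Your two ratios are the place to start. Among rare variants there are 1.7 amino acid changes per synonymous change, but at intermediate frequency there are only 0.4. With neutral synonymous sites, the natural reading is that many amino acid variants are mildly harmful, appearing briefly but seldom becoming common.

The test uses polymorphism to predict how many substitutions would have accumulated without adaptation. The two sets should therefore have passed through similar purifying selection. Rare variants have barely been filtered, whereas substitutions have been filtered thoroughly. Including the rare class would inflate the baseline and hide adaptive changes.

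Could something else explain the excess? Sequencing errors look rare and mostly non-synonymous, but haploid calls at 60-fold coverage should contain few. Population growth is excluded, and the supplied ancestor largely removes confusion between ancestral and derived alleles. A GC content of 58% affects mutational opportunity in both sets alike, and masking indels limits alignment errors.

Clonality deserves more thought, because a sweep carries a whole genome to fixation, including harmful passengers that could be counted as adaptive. Are there enough passengers to matter? The drop from 1.7 to 0.4 says that mildly harmful variants are plentiful, and a strong sweep starting anywhere in the genome can pick them up. The baseline has to represent these fixations as well as neutral ones.

Where would they appear in your sample? Purifying selection has largely cleared them from intermediate frequencies, but a sweep lifts its passengers towards fixation. Any that are caught before it finishes will tend to be very common. An upper cutoff would discard that evidence, leaving the baseline too low and the adaptive count too high. The beneficial variants themselves can bias the count the other way, but yours fix one at a time, so few should be lingering there. The size of the net bias cannot be worked out from two ratios.

I would exclude derived alleles below about 15%, a conventional cutoff, and count every unfixed variant above it, in both site classes. Multiply the resulting ratio by the fixed synonymous differences and subtract that from the fixed non-synonymous differences. As the one precaution, obtain the interval from simulations with complete linkage. I am fairly confident in this window, although it may only reduce the overestimate.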